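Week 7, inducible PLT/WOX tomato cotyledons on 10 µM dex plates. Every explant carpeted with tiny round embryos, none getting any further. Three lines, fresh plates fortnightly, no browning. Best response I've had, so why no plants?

Most likely it's continuous dex across the whole explant, which in these tomato lines gives masses of embryos that stall at the globular stage. Excess PLT/WOX activity or competition between embryos may be why. Local induction gives fewer embryos, but they can become plants.

Start fresh cotyledons on medium without hormones or dex. Drop 10 µl portions of sterile 1.6% alginate into 1% calcium chloride, soak the beads for over an hour in liquid MS with vitamins, 2% sucrose and 0.5 g/L MES (pH 5.8), then in the same medium with 10 µM dex. Try one bead on each upper surface. Look for embryos at about four weeks and shoots by eleven.

Withdrawal may rescue your existing material, so move most off dex now. Rinse it three times in sterile liquid MS, blot, and spread 2 to 3 mm clusters on filter paper over hormone-free MS with 3% sucrose, at about 25 °C in modest light with a 16 hour day. Leave behind as much old cotyledon as possible and replate after three or four days, because the tissue carries dex over.

For each line, compare plain medium, a week on 0.2% activated charcoal before plain medium, and a week on 1 µM dex before withdrawal. Keep one plate on 10 µM as a control and reserve. Look for heart and torpedo stages within two or three weeks. Once embryos have cotyledons and a root, move them to half-strength MS with 1 to 1.5% sucrose. Expect some fused embryos and partial conversion at best.

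If they just keep budding, check transgene targets or explants that have never seen dex, since budding there means the line is leaky. If they stop budding but stay round, section a few. Embryos have a smooth protoderm and no vascular connection to the explant, whereas meristematic nodules often connect. True embryos may benefit from two weeks on 1 to 5 µM ABA. Nodules, or embryos that root without shooting, are better moved to 1 to 2 mg/L zeatin and the shoots rooted as usual.

Shorter induction on plates might also work, so try dex pulses of 3, 7, 14 and 21 days alongside the beads. Choose by rooted plants per explant, since counting round embryos favours the treatment that stalls.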